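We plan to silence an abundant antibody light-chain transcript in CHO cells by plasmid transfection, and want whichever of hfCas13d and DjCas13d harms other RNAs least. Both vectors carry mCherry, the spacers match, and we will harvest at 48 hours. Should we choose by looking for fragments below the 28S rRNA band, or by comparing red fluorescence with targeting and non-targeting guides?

Your first option lets one molecule speak for all the RNA in the cell. Whenever a signal needs something beyond the activity you care about, real activity can go unrecorded. Neuroscientists meet this in mouse hunger neurons, where one engineered receptor switches on the standard activation marker, while another drives days of feeding without detectably raising it. Nobody knows why, but the stain makes a working receptor look dead.

For your gel, the added condition is that the enzyme cuts ribosomal RNA into visible pieces, which may be a preference of CasRx and derivatives such as hfCas13d. In human 293FT cells, DjCas13d leaves rRNA intact while dysregulating hundreds of genes, and the cleaner hfCas13d sometimes fragments it. I suspect the gel could hand you the worse enzyme in CHO cells too.

Use the fluorescence, and don't let rRNA fragments rank or disqualify either enzyme. With both in the same backbone, transfect four wells per enzyme and guide. Divide background-subtracted mCherry with the targeting guide by that with the same enzyme's non-targeting guide. At comparable knockdown, take the ratio nearest one. Since the evidence comes from other cell lines, confirm your choice by triplicate RNA-seq against each enzyme's own control.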